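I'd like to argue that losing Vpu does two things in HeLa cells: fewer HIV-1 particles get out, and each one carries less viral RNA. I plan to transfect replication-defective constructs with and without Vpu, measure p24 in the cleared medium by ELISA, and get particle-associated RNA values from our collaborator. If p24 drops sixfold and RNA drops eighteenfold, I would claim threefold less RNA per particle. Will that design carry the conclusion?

It won't as it stands, because I would be using medium p24 as my particle count, and the ELISA also sees free antigen. In these cells, Vpu makes about a 5–8-fold difference in clarified medium, but the difference in pellets can be about 20-fold. If my particles really fell eighteenfold, the whole packaging defect would disappear.

Borrowing the twentyfold figure would be no better. Labs differ in what they find, and the gap could reflect less pelletable p24 under restriction, unequal transfection, or loss of the smaller pellet. I have to check the denominator myself, using the same harvests that go for RNA.

First I'll clarify both media for 8 minutes at 800 g and hold back input samples. Equal volumes will then get three hours at 23,000 g. Input, pellet and residual supernatant will share one ELISA, with buffers matched. I'll convert to amounts and see whether pellet plus residual accounts for the input. Any mismatch means fixing recovery or interference first.

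For each culture, f is pellet p24 over input p24. With the Vpu culture on top in both ratios, pellet ratio = medium ratio × f(Vpu) / f(no Vpu). Similar fractions would keep my sixfold value, and the RNA difference would be worth pursuing. If f without Vpu were a third as large, six would become eighteen and there would be nothing left to explain. A larger f without Vpu would push the ratio below six, so six isn't even a floor.

For the claim that fewer particles get out, I'll also assay cell-associated p24 and compare total production, since uneven transfection shifts both ratios.

I'll call the medium result supernatant antigen and show both ratios with recovery if they differ. I'll propose a packaging defect only if it survives normalization to pellet p24 from samples whose amounts balance.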